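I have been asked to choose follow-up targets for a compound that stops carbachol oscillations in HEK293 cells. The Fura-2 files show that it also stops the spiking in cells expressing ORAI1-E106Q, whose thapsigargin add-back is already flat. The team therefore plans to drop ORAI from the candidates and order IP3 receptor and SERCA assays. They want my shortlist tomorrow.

First I will put 5 µM Gd3+ on spiking E106Q cells, beside untreated mutants and ORAI triple knockouts, all in carbachol and 2 mM Ca2+. Dropping ORAI assumes that the mutant left nothing to inhibit, yet influx too faint for Fura-2 can apparently keep these cells oscillating. Our compound might simply remove that remainder.

If Gd3+ brings the mutants down to the knockouts' few initial spikes, residual entry is the likely explanation, although I will not have measured it. Until that comparison says otherwise, ORAI stays on my shortlist.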